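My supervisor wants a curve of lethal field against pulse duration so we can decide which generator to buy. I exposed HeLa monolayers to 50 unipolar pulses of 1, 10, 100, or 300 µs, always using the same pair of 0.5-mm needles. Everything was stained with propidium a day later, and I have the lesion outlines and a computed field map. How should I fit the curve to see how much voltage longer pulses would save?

Most people would read the field at each outline and fit those values directly. However, lethal trains at around 100 µs and beyond can wrap a slender cathode in bubbles, altering the field unpredictably at both needles and bending your curve's long-pulse end. Every point may also be too high, because a day of detachment and repopulation can pull borders inward. A 20% smaller radius means roughly a 25% higher threshold.

Collect the series again with a 1.2-mm cathode and 0.5-mm anode, their centers 2.2 mm apart, in well-buffered medium. Stain after 2–4 hours. Measure r from the anode center to the border, perpendicular to the line connecting the needles. Simulate the new geometry at 1 V to get e(r), then plot applied voltage × e(r) against duration, holding pulse number and rate fixed.

These precautions have a mixed record across labs, so test them before buying. Inspect the cathode during your harshest train, compare staining times up to 24 hours, and confirm that two voltages give the same threshold.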